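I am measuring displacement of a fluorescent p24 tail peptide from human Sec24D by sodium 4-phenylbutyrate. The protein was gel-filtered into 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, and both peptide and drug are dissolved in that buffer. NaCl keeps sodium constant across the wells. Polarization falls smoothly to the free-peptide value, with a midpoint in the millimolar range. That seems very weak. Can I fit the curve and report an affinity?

Most people would start by fitting a competitive binding model, and that is the right move here.

A weak value deserves suspicion when the assay runs in a traditional budding buffer such as KHM or B88. Those contain about 110–160 mM acetate, which can occupy the arginines that recognize carboxylates at the Sec24 B site. The drug could then look weaker than it is. Your protein, peptide and drug are all in chloride, and you balance sodium with NaCl, so there is no acetate to compete. Millimolar affinity is what one expects for this compound.

Go ahead with the usual analysis. Measure the peptide's Kd by titrating Sec24D in the same buffer. Then fit the displacement data using that Kd and the total protein and peptide concentrations, since the midpoint alone depends on all three. Check that total fluorescence stays steady and that the drug does not change the polarization of peptide alone. Report the fitted Ki with its uncertainty across independent titrations, and state the buffer. You do not need to repeat the experiment under different conditions.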